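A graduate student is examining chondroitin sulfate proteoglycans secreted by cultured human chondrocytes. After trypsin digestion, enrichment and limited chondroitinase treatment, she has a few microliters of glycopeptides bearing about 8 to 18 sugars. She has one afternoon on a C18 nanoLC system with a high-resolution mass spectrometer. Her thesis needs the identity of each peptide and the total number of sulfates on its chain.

Question 1. Most people would first try negative mode or polarity switching to preserve the sulfates. Why should she stay in positive mode?

Answer. That instinct confuses two stages of the measurement. Collisional fragmentation (HCD) removes sulfate extensively, but gentle nanospray near 1.8 kV appears to remove little. Negative mode would weaken peptide sequencing, and switching would leave less time for faint precursors.

Question 2. How does one run provide both answers?

Answer. She identifies the peptide from HCD b/y ions and counts sulfates from MS1. After subtracting the peptide, adducts and other modifications from the neutral monoisotopic mass, she fits the remainder to 993.2809 + 379.1115k + 79.9568s. A ten-sugar chain has two disaccharides beyond the unsaturated hexasaccharide, so k is 2, and each 79.9568 Da above 1751.5039 Da represents one sulfate, provided phosphate is excluded. Sulfate-free fragments do not contradict that count.

Question 3. How can she check that her source is gentle enough?

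Answer. She should overlay precursor chromatograms one sulfate apart, since the supporting evidence comes from a single setup. Distinct peaks favor genuine glycoforms. Identical profiles suggest source loss, and if it is substantial, she should soften the conditions and regard earlier counts as minimums.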